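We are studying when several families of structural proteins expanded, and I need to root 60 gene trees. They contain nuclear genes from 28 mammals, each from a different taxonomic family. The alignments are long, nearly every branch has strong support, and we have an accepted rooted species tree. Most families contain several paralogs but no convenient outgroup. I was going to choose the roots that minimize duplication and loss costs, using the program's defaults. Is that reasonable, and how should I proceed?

A hasty result would misdate the expansions if it treated the arbitrary root in each tree file as real, since a misplaced root can create apparent ancient duplications followed by many losses. Your proposed search over roots is the usual way to avoid that, and it suits these data.

Reconciliation rooting becomes unreliable when genes often move horizontally, as in many prokaryotes, or when gene trees contain substantial error. With transfer in the model, raising its cost helps, and transfer-rich families are better rooted from branch lengths by minimal ancestor deviation. Your sequences are ordinary mammalian nuclear genes, for which horizontal transfer is negligible, and the trees are well supported. You have no transfer cost to tune and no such reason to change methods.

1. Map every gene to its species. Keep one representative protein per locus, so that splice variants are not counted as duplicates.

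2. Load the rooted species tree and select the duplication and loss model with its default weights.

3. Evaluate a root on every branch of each gene tree. The program maps each internal node to the most recent common ancestor of its descendants' species, calls a duplication where a node maps to the same place as one of its children, and adds the implied losses.

4. Calculate the score as the duplication weight times the number of duplications, plus the loss weight times the number of losses. Keep the lowest-scoring root, and record all ties.

5. Inspect any duplication that depends on one of the few weak branches or on a very short species branch, where incomplete lineage sorting can mimic extra events. Check surprising losses against assembly gaps.

6. Assign the remaining duplications to branches of the species tree to see when each family expanded. Where roots tie, report the assignments they share and describe the others as unresolved.

You can go ahead with the defaults as planned.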